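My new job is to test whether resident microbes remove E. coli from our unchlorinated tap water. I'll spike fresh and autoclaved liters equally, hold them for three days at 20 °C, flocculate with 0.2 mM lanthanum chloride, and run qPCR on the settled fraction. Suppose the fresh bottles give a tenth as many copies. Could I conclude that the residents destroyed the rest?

Residual disinfectant would be most people's first objection, but this supply is unchlorinated.

However, the treatment that defines my groups comes before a collection step, and might affect that too. Whenever a treatment changes how well something is collected, unequal recovery can masquerade as unequal survival.

Here autoclaving removes the residents, but it can also determine whether my cells reach the floc. The fresh bottles could read tenfold lower with every cell intact, and I would be reporting predation that never occurred.

So I couldn't draw that conclusion. Lanthanum can collect bacteria well from autoclaved tap water and fail to concentrate them at all without autoclaving, probably owing to insufficient alkalinity. Matching the bottles' pH somewhere between 7 and 9 wouldn't fix this.

At harvest I'll dissolve sodium bicarbonate to 20 mM in both sets, then add the 0.2 mM lanthanum. That greatly improves capture, but the gain is species-dependent and I can't assume it makes the groups equal. I'll therefore assay supernatants as well, and process both waters immediately after spiking to measure recovery. Only a loss beyond that starting difference would count as disappearance.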